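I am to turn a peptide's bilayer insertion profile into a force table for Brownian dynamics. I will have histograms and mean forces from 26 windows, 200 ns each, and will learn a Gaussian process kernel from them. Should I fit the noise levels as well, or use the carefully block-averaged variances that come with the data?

The second option is attractive because it removes unknowns. But declaring a quantity known doesn't remove its error; it hands that error to the quantities still being fitted. I remember that brain scans decomposed into too few networks acquire extra connections, probably because signals with no component of their own must go somewhere.

What would have nowhere to go here? Kernel mismatch and numerical error, since block averaging measures only sampling scatter. The length scale could shrink to follow them. I will be differentiating this curve, so small ripples would become sizeable false forces, and my simulated peptide could linger in traps that don't exist.

I'll fit the noise, then, even with good block averages available. Histogram values get one variance and mean forces another, both with log-scale priors reaching well above sampling error. I'll sample them with the amplitude and length scale, check that the length scale isn't far below the window spacing, and tabulate forces from the averaged profile.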